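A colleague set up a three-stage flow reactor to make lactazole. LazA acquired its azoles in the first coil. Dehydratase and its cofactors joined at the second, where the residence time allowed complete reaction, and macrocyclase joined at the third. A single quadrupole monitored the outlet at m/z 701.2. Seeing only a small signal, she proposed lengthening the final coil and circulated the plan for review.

Check m/z 692.2 before changing the coil. With macrocyclase absent, exhaustive dehydration converts all five free serines even though the azoles are already installed. The main product should therefore be Dha4-lactazole, 18 Da light, which your detector setting misses. Monitor 692.2, 701.2 and 710.2, and check that the second coil removes about 90 Da, against 72 Da for the native pattern. To make native lactazole, feed every enzyme at the first inlet. Moving macrocyclase only as far as the second inlet would favor the +18 Da product.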